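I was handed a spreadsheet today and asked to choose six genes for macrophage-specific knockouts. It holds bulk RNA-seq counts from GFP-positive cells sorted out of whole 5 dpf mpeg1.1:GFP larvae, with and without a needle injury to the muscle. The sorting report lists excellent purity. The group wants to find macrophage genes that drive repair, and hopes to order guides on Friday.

Before I rank anything, I need to know which cells made these transcripts. That purity figure only tells me the cells were green. Dendritic-like cells, NK-like cells, metaphocytes and neutrophils already express their own *mpeg1.1* at five days, so even careful autofluorescence exclusion would have kept them. If injury added neutrophils to the tube, my top hit could be a gene macrophages barely use, and we would spend months deleting it in the wrong cell.

First I'll look for markers moving together across libraries: *mpx* and *lyz* for neutrophils, *flt3* and *spock3* for dendritic-like cells, *cldnh* and *epcam* for metaphocytes, and *eomesa* or *gata3* for NK-like cells. A coordinated rise would suggest changed composition, although flat markers wouldn't prove purity.

Then each candidate needs its own evidence. I'll ask for in situ hybridization alongside *mfap4* and those markers in injured and control larvae, or single-cell data with macrophage counts summed per biological replicate. Guides can wait until I see induction within identified macrophages. Meanwhile, I'm relabeling the spreadsheet "mpeg1.1-positive cells."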